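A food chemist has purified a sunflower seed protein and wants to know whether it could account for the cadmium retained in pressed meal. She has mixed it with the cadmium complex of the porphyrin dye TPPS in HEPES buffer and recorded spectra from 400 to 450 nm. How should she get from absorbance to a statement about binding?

Removing cadmium from Cd–TPPS (432 nm) yields free dye (414 nm). However, protein can capture that dye and shift its band back toward 432 nm. Therefore:

free dye = released dye − captured dye.

If capture is nearly complete, a real binder gives no 414 nm peak. Free dye tracks release only when capture approaches zero, so repeat with 0.1% SDS, which suppresses capture. Verify that cadmium-free TPPS stays at 414 nm with protein and SDS present. Then read a 414 nm gain and 432 nm loss, against a protein-free blank, as qualitative evidence of binding.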